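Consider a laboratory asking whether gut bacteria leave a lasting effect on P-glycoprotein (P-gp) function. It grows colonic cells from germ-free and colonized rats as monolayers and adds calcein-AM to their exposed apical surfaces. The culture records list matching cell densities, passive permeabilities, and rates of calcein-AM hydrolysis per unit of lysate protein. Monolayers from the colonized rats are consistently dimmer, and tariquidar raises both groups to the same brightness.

Compare the background-corrected signals directly, treating each rat as one replicate, and read the dimmer group as having greater P-gp efflux. That reading can fail when colonization induces carboxylesterases together with the pump, because faster dye activation may brighten cells that have more P-gp. In closed, apical-in colonoids, exported substrate also stays in the lumen, and brightness leaves even the direction of the difference unknown. Here, however, hydrolysis rates match and the pumps face open medium. The usual interpretation is sound, and the loss of the gap under tariquidar supports it.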